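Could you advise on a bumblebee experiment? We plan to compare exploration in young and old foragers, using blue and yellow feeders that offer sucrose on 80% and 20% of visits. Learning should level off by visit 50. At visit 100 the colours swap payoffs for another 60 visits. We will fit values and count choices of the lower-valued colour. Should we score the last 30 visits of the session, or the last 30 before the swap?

Ask what else could raise that count. When a score responds to two things, a group with more of the irrelevant one gets credit for the other. In brain imaging, smoothing confined by anatomy can win on an accuracy score merely because it smooths less.

Your second ingredient is habit. After the swap, the lower-valued colour is usually the one the bee has practised visiting, so the more habitual age group could look more exploratory. Late visits offer no guarantee, because habit can outlast value relearning by dozens of trials. In bees, treat this as a suspicion to check.

Use the 30 visits before the swap, once you have confirmed the plateau, since habit and value then favour the same colour. Afterwards, tally lower-value choices of the old and new colours separately, with both denominators. Greater randomness should appear in both phases, whereas an excess confined to the old colour suggests habit or slow relearning.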